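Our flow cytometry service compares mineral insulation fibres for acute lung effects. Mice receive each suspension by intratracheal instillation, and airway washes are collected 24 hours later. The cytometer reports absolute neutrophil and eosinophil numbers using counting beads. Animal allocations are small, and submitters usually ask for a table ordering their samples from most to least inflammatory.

Reserve one unwashed lung from each mouse for histology, and base the table on both tissue scores and cell numbers. The cytometer sees only cells that wash out. Lung congested by long fibres may release so few that the most damaging sample appears milder than its neighbours.

1. Include vehicle, short-fibre and long-fibre controls on the same schedule, so that both readouts have reference points. Use separate, identically dosed histology mice when numbers permit.
2. Match or report fibre number, because equal masses can differ severalfold in number. Divide dose mass by mean fibre mass, which is density × π × diameter² × length / 4.
3. Tie off one lung before washing, to keep its cells in place. Wash the other three times with cold saline, reducing the 0.8 mL used for whole lungs. Record recovery, since a poor return may help explain a low count.
4. Multiply total cells by the granulocyte fraction, because percentages alone hide the size of the influx.
5. Instil the reserved lung with 10% formalin, embed its lobes flat, and stain 4 μm sections with haematoxylin and eosin. Examine every available lobe, as lesions are unevenly spread.
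6. Code the slides to limit bias. Grade the extent of infiltrates, early granulomas and interstitial thickening on a predefined scale, including around vessels and bronchioles.
7. Inspect the long-fibre control. A response confined to tissue means the cytometry order is unreliable. Review fluid recovery in discordant groups, remembering that cells can stay behind even when the fluid returns.
8. Report an order where the readouts agree. List samples with severe lesions and modest counts as tied or unresolved, with both results, because those counts are probably underestimates. Reserve "weakly inflammatory" for samples low on both.

Apply no correction factor, since evidence for this bias is limited and its cause, size and frequency are unsettled. Tell submitters that long-term safety also depends on biopersistence and exposure.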